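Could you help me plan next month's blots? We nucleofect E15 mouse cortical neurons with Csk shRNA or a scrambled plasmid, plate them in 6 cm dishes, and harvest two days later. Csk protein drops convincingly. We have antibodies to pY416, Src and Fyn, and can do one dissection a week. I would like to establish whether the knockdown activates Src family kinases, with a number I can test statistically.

Build the experiment around kinase associated with surface proteins. Csk acts at the plasma membrane, and perinuclear Fyn that sees little Csk probably masks the response in total lysate. Neither total-kinase normalization nor a Src or Fyn immunoprecipitation separates those populations.

1. Handle a knockdown dish and a scrambled dish together from each dissection. Rock the intact cells for 30 minutes at 4°C in PBS with 0.5 mg/mL sulfo-NHS-biotin.
2. Stop labeling by washing twice with 50 mM glycine in PBS.
3. Harvest in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, plus EDTA-free protease and phosphatase inhibitors. This choice is critical. The kinases are unlabeled, and hot SDS would detach them from their biotinylated partners.
4. Keep on ice for an hour, sonicate, and clear at 5,000 × g for five minutes at 4°C. Set aside an input aliquot.
5. Mix the remaining supernatant with streptavidin-Sepharose for an hour at 4°C. Wash well in 50 mM Tris, 150 mM NaCl and 2 M urea.
6. Boil beads and inputs for five minutes in SDS sample buffer containing 100 mM DTT. Detect pY416 on one membrane, using constant proportions and loads that a dilution series shows are unsaturated.
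7. Compute R = bead pY416 / input pY416. Divide knockdown R by scrambled R for each dissection, and compare these values with one using a one-sample t test.

Plot the separate signals too, since cell-wide activation could raise both without changing R. Include an unbiotinylated dish, a cytosolic marker for leakage, and a streptavidin blot for equal capture. Total Src and Fyn on the beads will help distinguish phosphorylation from recruitment. Don't normalize to L1-CAM or N-cadherin, whose surface levels can rise with activation.

The assay misses kinase that dissociates, and pY416 cannot identify which family member responded. It has had little independent validation, so set your replicate number from a pilot.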